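A quick glance at a malaria screen can condemn a good drug. Dormant parasites are counted inside liver cells, and damaged ones remain countable until cleared. At doses that harm the liver cells, counts often climb back, possibly because clearance needs a healthy host. The drug then appears inactive.

A glance at glowing yeast can be equally deceptive. Mating pheromone can raise the amount of fluorescent reporter in each cell, by an unknown mechanism, even when the gene being tracked is not specifically activated. The two cases share a pattern: several steps separate event from readout, and the treatment acts on one of them.

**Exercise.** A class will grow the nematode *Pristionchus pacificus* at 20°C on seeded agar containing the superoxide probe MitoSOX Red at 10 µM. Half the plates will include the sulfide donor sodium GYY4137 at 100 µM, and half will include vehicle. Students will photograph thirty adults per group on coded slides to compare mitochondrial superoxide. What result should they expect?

**Solution.** Before superoxide can be seen, intact probe must get from agar to animal. This intermediate step corresponds to parasite clearance or reporter accumulation, and it too is exposed to the treatment. The analogies cannot give the direction of error, but any loss of probe would darken the treated group and invite a false claim of antioxidant protection.

With *C. elegans*, this very mixture can leave worms barely fluorescent because GYY4137 quenches MitoSOX on the plate. The evidence is only qualitative, so dim *Pristionchus* are a reasonable suspicion, whatever their superoxide level.

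To check, compare dye plus donor against dye plus vehicle without animals, including dye-free blanks. Do this on seeded plates and in buffer containing xanthine and xanthine oxidase. Quenching should appear as weaker signal with donor. Then pilot a revised protocol: treat without dye, wash three times in M9, and stain both groups in darkness on donor-free plates with 10 µM MitoSOX.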